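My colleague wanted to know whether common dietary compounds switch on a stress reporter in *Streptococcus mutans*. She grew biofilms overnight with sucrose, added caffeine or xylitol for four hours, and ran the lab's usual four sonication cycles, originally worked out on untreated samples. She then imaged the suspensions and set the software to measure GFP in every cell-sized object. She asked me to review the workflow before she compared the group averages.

I advised her to revisit the sonication first. Both compounds can toughen a biofilm in four hours, most likely because stressed cells display GbpC, a lectin that attaches them to surrounding glucans. A routine that suffices for controls can then leave big aggregates, which her software would silently reject. If those hold the strongest responders, she would underestimate induction. That consequence is reasoned rather than demonstrated, but her raw images will reveal whether clumps were excluded.

She should take fresh biofilms from each group through 4, 8, 12 and 16 ice-cold cycles, alternating 10 seconds of sonication with 10 seconds of rest. In three or more transmitted-light fields per sample, she should calculate the share of total cell area lying in objects bigger than a pair, bearing in mind that area underrepresents thick clumps. Whichever group needs the most cycles sets the routine for all of them. Once that share is comparably small everywhere, and the extra cycles have cost the controls neither fluorescence nor viability, she can repeat the imaging and compare averages.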